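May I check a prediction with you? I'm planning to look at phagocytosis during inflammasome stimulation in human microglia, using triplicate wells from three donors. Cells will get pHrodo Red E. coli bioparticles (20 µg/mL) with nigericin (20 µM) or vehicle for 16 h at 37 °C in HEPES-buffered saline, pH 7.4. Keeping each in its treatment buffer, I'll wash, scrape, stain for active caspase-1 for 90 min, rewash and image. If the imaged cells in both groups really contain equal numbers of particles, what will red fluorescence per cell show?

The brightness of pHrodo depends on the acidity around each particle as well as on how many particles there are. It is dim near neutral pH and bright in a phagolysosome at about pH 4.5 to 5.5, so equal particle numbers give equal fluorescence only if the compartments are equally acidic.

Nigericin exchanges potassium for protons across membranes, including phagosomal ones, and 20 µM is in the range used deliberately to collapse pH gradients. Your saline won't clamp pH as precisely as a high-potassium calibration buffer, but the phagosomes should still lose much of their acidity. Because nigericin stays present through washing, staining and imaging, they have no chance to reacidify, and the dye responds reversibly, so it retains no record of earlier acidity. Any cytosolic acidification would be too mild to compensate. Sixteen hours of exposure is also likely to permeabilise many cells, bringing their particles towards the bath pH of 7.4 and dimming them further.

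I would expect markedly lower red fluorescence per cell with nigericin, possibly close to that of uningested particles, despite identical particle numbers. You would see this even if caspase-1 were never activated, so it could easily be mistaken for inflammasome activation suppressing phagocytosis. To measure uptake, use particles with a pH-insensitive label and quench or counterstain those outside the cells, or fix and permeabilise both groups and image them in the same acidic buffer, again excluding surface-bound particles. Include a viability stain. As a quick check, add nigericin to vehicle cells after they have taken up the particles: a fall in fluorescence within minutes would show the pH effect directly.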